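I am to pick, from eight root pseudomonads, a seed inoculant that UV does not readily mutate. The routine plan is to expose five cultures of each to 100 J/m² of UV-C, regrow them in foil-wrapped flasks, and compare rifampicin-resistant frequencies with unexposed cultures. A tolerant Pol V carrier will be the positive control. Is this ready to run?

Light-driven repair is the obvious worry, but the foil deals with that during regrowth. What bothers me is that a single hard push is supposed to reveal each strain's capacity. Outputs often climb and then fall as the input grows. In Raman spectroscopy, berberine clusters the silver particles that amplify its signal, yet an excess weakens that signal, possibly by stabilising them again.

My input is UV, and too much probably kills the mutants I hope to count. Since I am rewarding low scores, I could choose a highly mutable strain as the stable one. The tolerant control could respond perfectly well meanwhile.

So it isn't ready. Pseudomonads that barely respond at 100 J/m² can give five- to sixtyfold induction at 5, so a blank says little about whether they have the error-prone polymerase Pol V. I'll use 0, 2, 5, 10, 20 and 100 J/m², measuring survival in each suspension before regrowth. A candidate passes only if it stays uninduced throughout, including at low doses that it survives well.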